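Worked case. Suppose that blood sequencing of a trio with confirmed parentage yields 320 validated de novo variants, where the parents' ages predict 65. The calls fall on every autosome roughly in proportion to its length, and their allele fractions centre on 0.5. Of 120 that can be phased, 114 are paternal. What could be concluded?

These variants count as new because samples from the parents lack them, and such an inference fails if a sample has lost material that the parent transmitted. A deletion in a dominant blood clone does this, turning inherited variants into apparent mutations that pass routine filters.

That explanation requires the surplus to lie within the region where the parent has lost heterozygosity, which is why position must be considered before mutation rate. Here the surplus is distributed over all the autosomes, and no regional deletion could produce it.

The ordinary interpretation therefore stands. A paternal share of 95% significantly exceeds the usual 77% or so, and the allele fractions fit variants present from conception. Conclude that the evidence supports paternal germline hypermutation, and proceed to mutational signatures, any chemotherapy before conception, and biallelic defects in the father's DNA repair genes.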